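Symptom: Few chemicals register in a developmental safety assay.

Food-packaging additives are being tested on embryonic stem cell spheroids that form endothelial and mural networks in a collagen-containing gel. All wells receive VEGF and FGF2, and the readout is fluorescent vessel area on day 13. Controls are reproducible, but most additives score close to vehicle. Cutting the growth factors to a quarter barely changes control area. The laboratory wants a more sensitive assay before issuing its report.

**Action:** Retest every additive in two media side by side, one with no added growth factors and one with 50 ng/mL VEGF plus 20 ng/mL FGF2. Expose from day 2 to day 12, refreshing every three days. Give each medium its own vehicle wells and its own threshold based on their variability. Flag an additive that crosses either threshold.

**Reason:** Mixed stem cell cultures can make networks unaided, so diluting the supplement need not sensitise them. Supplementation mainly shifts growth from assembly inside spheroids toward outward sprouting. A chemical can wreck one process while the other still yields vessels. Switching entirely to basal medium would therefore leave a different blind spot.

**Readout:** Record branch count and mean length as well as area, and estimate diameter as area/(count × mean length). Note sheets, rounded cells and missing endothelium separately.

**Check:** Support for this approach is narrow and may not extend to your cells and gel. Confirm that both media yield networks and that supplements increase sprouting around day 6. If basal networks fail, use the lowest supplementation that sustains them.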